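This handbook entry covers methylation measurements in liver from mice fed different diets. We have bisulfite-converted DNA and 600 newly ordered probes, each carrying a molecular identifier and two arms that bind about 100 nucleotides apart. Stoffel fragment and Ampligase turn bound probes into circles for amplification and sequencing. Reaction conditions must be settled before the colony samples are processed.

A hasty setup would count a concentrated library as success, although it may consist largely of empty circles.

1. Denature 100 ng of DNA with 25 pM of each probe, then hybridize for an hour each at 54 and 50 °C. Scant DNA leaves most targets poorly covered.
2. Add preheated mix to reach 25 µL containing **50 nM dNTPs**, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. This supplies ample nucleotide, and more can reduce inserts despite faster synthesis.
3. Incubate for **16 hours at 50 °C**, because shorter or hotter fills tend to capture less.
4. Pilot the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. Experience elsewhere is mixed, so these settings need checking in mouse DNA.
5. Sequence to distinguish inserts from empty, chimeric and unrelated products. Among insert-rich conditions, choose the broadest target coverage, allowing for roughly half the panel being unusable.
6. Collapse reads by identifier to remove amplification duplicates, then verify methylation independently.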